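Port boundaries are used to cut fishing vessel tracks into trips. A call counts only if a position is logged inside the boundary, but transmitters can fall silent near port. Those calls disappear, and separate voyages merge into one long one.

Binding screens on bacterial extracts use a score cutoff. Selective binders of a signalling nucleotide can fall just short, probably because other proteins raise the background, and retesting only hits never finds them. Each method demands a credential that some real cases lack.

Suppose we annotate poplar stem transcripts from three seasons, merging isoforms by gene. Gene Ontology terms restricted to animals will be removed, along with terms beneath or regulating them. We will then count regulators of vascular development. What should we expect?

An automatic entry requirement again precedes any inspection, so its errors will cluster in one class. The credential here is having no link to an animal term. Regulation of vasculature development is used for plants, although the process it regulates has been restricted to vertebrates. Expect an undercount, with that label missing in every season. Pruning removes valid plant terms, so construct the vocabulary from evidence.

1. Pool experimentally supported terms across green plants, and add those constrained to plants.
2. Add all ancestors, noting which term introduced each.
3. Review constraint conflicts individually, keeping real plant processes, and recompute ancestors after any rejections.
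4. Before counting, convert predictions outside the set to their most specific allowed ancestors on each upward path.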